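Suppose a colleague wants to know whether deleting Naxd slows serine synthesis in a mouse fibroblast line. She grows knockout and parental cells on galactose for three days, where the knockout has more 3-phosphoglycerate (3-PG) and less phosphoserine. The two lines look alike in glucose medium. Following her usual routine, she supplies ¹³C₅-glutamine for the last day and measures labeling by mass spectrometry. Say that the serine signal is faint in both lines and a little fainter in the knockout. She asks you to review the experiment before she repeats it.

Her choice of galactose is sound, since that is where the lines differ. The weak point is probably the delivery of label. Glutamine can detect a serine synthesis block, but it may put little ¹³C into 3-PG, and a poorly labeled precursor leaves little signal to compare downstream.

The first thing to try is a short pulse of [U-¹³C₆]glucose on the galactose-grown cells. A defect hidden by growth on glucose can still show during a pulse. That hasn't been established for mouse fibroblasts, so her repeat should include the check below.

1. Seed the lines so that their numbers match at harvest. After a day, wash with warm PBS and change to glucose-free DMEM with 25 mM galactose, 4 mM glutamine and 10% nondialyzed fetal bovine serum.
2. About 72 hours later, spike the tracer into the existing medium, piloting a few doses. Harvest each line unpulsed and after 10 and 30 minutes.
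3. Wash wells for ion chromatography with warm 100 mM HEPES and the others with PBS. Extract with 4:1 methanol/water at −20 °C.
4. Measure pools and labeling, using ion chromatography–MS for 3-PG and phosphoserine and HILIC–MS for serine.
5. Correct for natural abundance, and divide M+3 by the sum of M+0 through M+3.

She should look at 3-PG first. If its labeling is low or differs between lines, she should adjust the dose or time. Next she should compare product labeling with the unpulsed pools. If the pool differences fade during the pulse or contradict the labeling, she should try a shorter pulse or return to glutamine.

If 3-PG labels well and equally, and the line with depleted phosphoserine also labels its products less, she should proceed with the pulse and report impaired serine synthesis in the knockout.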